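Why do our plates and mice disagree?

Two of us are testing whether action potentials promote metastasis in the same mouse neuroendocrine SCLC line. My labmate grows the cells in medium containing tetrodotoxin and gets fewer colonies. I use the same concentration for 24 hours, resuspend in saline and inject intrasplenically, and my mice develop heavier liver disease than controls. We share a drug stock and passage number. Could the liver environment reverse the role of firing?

Look at the exposure schedules before blaming the liver. Your labmate's cells remain blocked, whereas yours lose the drug when you resuspend them. After a day of enforced quiet, they probably overcompensate, so you may have injected activated cells. Both results could mean that firing favours growth.

You can check this cheaply. Have your labmate plate cells prepared exactly like your inoculum, next to vehicle and continuously treated cells. Follow phospho-CREB from baseline through block and several points after resuspension. More colonies and a phospho-CREB surge would reproduce the reversal without any liver. Add calcium imaging, as the evidence for excess firing is indirect and no safe waiting time is known.

Then redo the mice with ongoing inhibition. Tetrodotoxin is too toxic for that, so express PSAM4-GlyR in the cells and verify that uPSEM817 silences them. For outgrowth, inject 0.3 mg/kg intraperitoneally five days weekly from day three, closing the gaps if withdrawal causes overshoot. Test ligand and vehicle on both channel-positive and channel-negative tumours. Start with a pilot, because support for this regimen is limited.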